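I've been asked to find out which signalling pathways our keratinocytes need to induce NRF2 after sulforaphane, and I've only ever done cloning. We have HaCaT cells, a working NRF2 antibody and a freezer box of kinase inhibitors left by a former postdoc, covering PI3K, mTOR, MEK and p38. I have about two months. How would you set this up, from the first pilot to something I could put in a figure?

I'd screen all four by western, then confirm hits genetically.

- Weeks 1 to 2: Try 2.5, 5 and 10 µM sulforaphane for 2, 4 and 6 hours at 70% confluence. Pick a submaximal condition. NRF2 runs near 100 kDa, and MG-132 makes a good positive control.
- Weeks 3 to 4: Pretreat for an hour with each inhibitor, with and without sulforaphane, matching DMSO. Check viability and confirm these old stocks work using phospho-AKT (PI3K), phospho-S6 (mTOR), phospho-ERK (MEK) and phospho-HSP27 (p38). If your mTOR inhibitor is PP242, it can block NRF2 induction, probably off-target. That may not hold in HaCaT, so check whether 250 nM Torin 1 agrees.
- Weeks 5 to 8: Confirm hits with siRNA or an unrelated inhibitor, adding NQO1 and HMOX1 qPCR.

For the figure, quantify three independent experiments against total protein. Lyse directly in hot SDS buffer because NRF2 degrades quickly. Sulforaphane acts directly on KEAP1, so partial or absent effects are plausible.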